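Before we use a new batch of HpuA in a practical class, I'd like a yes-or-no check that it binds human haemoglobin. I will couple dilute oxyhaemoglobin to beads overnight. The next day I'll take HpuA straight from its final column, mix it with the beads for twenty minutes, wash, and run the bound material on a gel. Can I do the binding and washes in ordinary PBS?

Yes. This pair can lose binding when millimolar oxyhaemoglobin and the receptor both dialyse overnight without reductant, as in preparation for calorimetry. Your receptor is fresh and gets only a brief incubation, while dilute haemoglobin coupled overnight retains enough activity for a qualitative pull-down. No reductant is needed.

Incubate equal amounts of HpuA with haemoglobin beads and with blocked beads lacking haemoglobin. Wash them identically, run both beside the input, and look for enrichment on the haemoglobin beads. Use ordinary PBS as planned.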